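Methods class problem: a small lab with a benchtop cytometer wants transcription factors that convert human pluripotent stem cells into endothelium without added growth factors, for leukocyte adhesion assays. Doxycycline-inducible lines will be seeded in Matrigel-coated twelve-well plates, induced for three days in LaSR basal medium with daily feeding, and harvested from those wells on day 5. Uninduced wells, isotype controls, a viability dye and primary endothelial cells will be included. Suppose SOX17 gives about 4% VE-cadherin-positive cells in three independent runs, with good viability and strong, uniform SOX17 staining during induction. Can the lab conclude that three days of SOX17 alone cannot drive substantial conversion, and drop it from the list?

Three runs at about 4% make chance an unlikely explanation. Strong, uniform SOX17 staining argues against silencing or failed induction, and good viability gives me little reason to blame toxicity. Harvesting enzymes can strip VE-cadherin, but identically harvested primary endothelial cells would expose that. With the isotype and uninduced controls, I can accept that few cells in these wells became positive.

To get from there to "cannot", I have to assume that the wells allowed every cell specified by SOX17 to show an endothelial phenotype. Yet the cells stay where they were seeded for five days. Pluripotent cells can double roughly daily, so they may well form a crowded sheet, retaining epithelial junctions and their own local signals. Daily feeding replenishes nutrients but does nothing to release those contacts.

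Could SOX17 have done its job and still give 4%? Suppose three days of expression primes many cells, but they need to leave that sheet and spread before completing the transition. Only a few, perhaps at free edges, would turn on VE-cadherin. I would see healthy cells, uniform SOX17 and the same low yield every time, whereas dissociating and replating them could give substantial conversion without any growth factor. None of the controls tests this, since the primary cells are already endothelial and the uninduced cells were never primed.

That mechanism is my conjecture, and SOX17 may really need a partner. Still, density and replating commonly affect differentiation, and the lab would probably replate for adhesion assays anyway, so this is a condition it actually cares about.

Dropping SOX17 now carries a real risk of discarding a usable factor. I would keep it and repeat the same induction, replating half the wells at lower density on fresh Matrigel on day 3, in the same medium, then comparing them with undisturbed wells on day 5.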